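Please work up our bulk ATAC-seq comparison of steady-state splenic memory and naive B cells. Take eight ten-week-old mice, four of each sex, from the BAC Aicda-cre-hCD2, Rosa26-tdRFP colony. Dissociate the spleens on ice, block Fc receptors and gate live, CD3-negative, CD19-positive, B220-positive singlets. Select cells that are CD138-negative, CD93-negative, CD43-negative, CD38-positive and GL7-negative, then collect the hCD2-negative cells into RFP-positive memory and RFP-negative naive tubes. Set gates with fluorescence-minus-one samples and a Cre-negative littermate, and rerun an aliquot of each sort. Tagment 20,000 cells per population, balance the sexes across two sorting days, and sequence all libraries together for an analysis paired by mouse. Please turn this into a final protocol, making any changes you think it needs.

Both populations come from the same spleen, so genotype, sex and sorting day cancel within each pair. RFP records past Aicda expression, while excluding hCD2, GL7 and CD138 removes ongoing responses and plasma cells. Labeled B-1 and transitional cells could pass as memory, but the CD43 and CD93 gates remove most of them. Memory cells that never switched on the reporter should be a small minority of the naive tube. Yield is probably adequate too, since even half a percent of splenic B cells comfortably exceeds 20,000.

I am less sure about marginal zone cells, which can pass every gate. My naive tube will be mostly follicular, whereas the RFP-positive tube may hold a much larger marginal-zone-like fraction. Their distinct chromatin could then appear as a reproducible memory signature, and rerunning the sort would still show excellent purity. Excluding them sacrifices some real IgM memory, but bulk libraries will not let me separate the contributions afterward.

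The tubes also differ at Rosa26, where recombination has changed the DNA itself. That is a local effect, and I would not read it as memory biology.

Removing them still leaves the question of what, besides RFP, distinguishes my memory cells from naive ones. Nothing in these gates does. Any brief Cre expression during development would leave a permanent mark on cells that later lose CD93. Naive cells are so abundant that labeling a few percent could swamp real memory. Such background need not be the same in every laboratory, and Cre-negative mice cannot measure it. I will check ours by comparing transitional and mature RFP frequencies, reading similar values as a sign of mostly developmental labeling.

To the existing preparation and gates I will add CD21, CD23, IgM and IgD, excluding marginal zone cells from both tubes. I will collect RFP-positive, IgM-negative, IgD-negative cells as switched memory and RFP-negative, IgD-high cells as naive, accepting the loss of unswitched memory. If 20,000 cells are unattainable, I will lower both inputs equally and scale the transposase. Sorting days stay balanced by sex, with all libraries sequenced together and analyzed paired by mouse.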